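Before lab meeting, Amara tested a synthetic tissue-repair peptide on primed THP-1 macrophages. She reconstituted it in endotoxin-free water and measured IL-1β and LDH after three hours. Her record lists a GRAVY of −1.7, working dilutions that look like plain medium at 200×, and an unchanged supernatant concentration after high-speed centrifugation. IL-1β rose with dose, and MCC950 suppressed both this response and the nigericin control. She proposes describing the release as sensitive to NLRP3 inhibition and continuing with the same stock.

Her reading is reasonable, and she should keep the stock. Water causes trouble when a hydrophobic peptide remains as microparticles, which hide its potency and can trigger NLRP3 after being engulfed. That situation calls for dissolving the powder in neat DMSO. Reports of the effect vary between labs, so each preparation deserves its own check, and Amara's record already supplies one. Her peptide is hydrophilic, shows no particles and stays in the supernatant. It has dissolved, so she can proceed with her usual replicates in water and report the inhibitor result as planned.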